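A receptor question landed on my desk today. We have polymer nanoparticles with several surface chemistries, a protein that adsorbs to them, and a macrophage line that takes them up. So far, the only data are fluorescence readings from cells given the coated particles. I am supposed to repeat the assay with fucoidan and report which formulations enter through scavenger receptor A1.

What would an unchanged signal mean? I could call it a negative only if fucoidan did nothing except block. Yet a saturating dose can make serum-free RAW 264.7 cells take up more bare polymersomes across different surfaces. Enhancement and blockade could therefore sum to nothing. The mechanism is unknown and its generality is uncertain, so I need my own reference.

Each chemistry gets a protein-free partner, and both versions get vehicle and a fucoidan series reaching saturation. Washing the cells and leaving out serum will keep the partner bare.

Within every biological replicate, I will compute R as the treated median over the vehicle median, after removing cell-only background from each. My real question is whether R(coated) is below R(bare), which the interaction between coating and fucoidan on log fluorescence will test.

Suppose R(bare) exceeds one. Then R(coated) below one favors protein recognition, a value near one leaves hidden blockade possible, and an equally raised value offers no support. Naming the receptor will also take knockdown, plus viability and surface receptor checks.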